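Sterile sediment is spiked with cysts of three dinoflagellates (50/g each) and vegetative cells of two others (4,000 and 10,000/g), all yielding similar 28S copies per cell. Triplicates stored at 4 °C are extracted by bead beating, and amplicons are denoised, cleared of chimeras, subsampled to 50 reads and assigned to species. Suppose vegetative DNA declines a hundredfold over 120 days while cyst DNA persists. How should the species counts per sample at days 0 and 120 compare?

Let's start with what our 50 reads are drawn from. At day 0 we have 14,150 cells per gram, and each cyst species makes up about 0.35%. Its chance of appearing at least once is only about 16%. We will almost always see both vegetative species, plus on average half a cyst species.

At day 120 the vegetative DNA has fallen to 40 and 100 cell equivalents per gram, while the cysts remain at 50 each. Out of 290, every species now holds between 14% and 34%, so we expect about 7 to 17 reads each and will hardly ever miss one.

We might hope that equal read depth makes undersampling cancel between dates. It doesn't, because the chance of missing a species depends on evenness, which has changed enormously. We would need roughly 850 reads for a 95% chance of seeing a given cyst species at day 0.

We should also ask whether cysts resist bead beating, since that bias wouldn't cancel either. Even at one fifth of the vegetative extraction efficiency, though, each would supply about 6% of day 120 reads and be detected about 95% of the time. Recovery would have to be far worse to erase the contrast.

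So we expect two or three species per sample at day 0, averaging about 2.5, and all five at day 120. The count rises although nothing has been gained, because decay of the dominant DNA uncovers cysts that were always there. To recover all five at both dates, we should keep several thousand reads per sample.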